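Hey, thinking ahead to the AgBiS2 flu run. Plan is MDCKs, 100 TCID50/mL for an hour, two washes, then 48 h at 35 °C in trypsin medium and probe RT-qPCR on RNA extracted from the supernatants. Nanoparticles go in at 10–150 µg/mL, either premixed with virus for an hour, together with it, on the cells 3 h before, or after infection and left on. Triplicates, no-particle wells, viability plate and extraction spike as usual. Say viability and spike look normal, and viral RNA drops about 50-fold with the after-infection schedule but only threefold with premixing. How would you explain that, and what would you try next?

Normal viability and spike recovery argue against dying cells or assay interference. RT-qPCR does count non-infectious virus, but your inoculum is tiny and washed off, so virtually all the RNA at 48 hours is progeny. Virus inactivated during premixing would make no progeny, so that effect would register too. Leftover genomes can't plausibly create a 50-fold versus threefold gap, which is about 5.6 versus 1.6 cycles.

The big difference is exposure. Premixed particles mostly leave with the washes, and surviving virus then spreads freely. Particles left on act through several rounds, so modest inhibition compounds: roughly fourfold over each of three rounds would be enough. They could be affecting replication, release or entry into the next cells.

I'd read this as real suppression of viral multiplication that works best with continued exposure, with little lasting effect from premixing. Next, run a synchronised single-cycle experiment, adding particles at 0, 2, 4 and 6 hours and measuring cellular and supernatant RNA at about 8 hours to locate the sensitive step.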